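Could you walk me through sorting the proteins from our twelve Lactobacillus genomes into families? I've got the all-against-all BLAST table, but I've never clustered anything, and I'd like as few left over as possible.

I'd use MCL, which finds families in your BLAST table and has one main setting to adjust.

- Check that protein IDs are unique across genomes. Keep hits with E-values below 1e-5 that cover at least half of both proteins, so short shared domains don't join unrelated families. You can get lengths from your FASTAs.

- Extract query, subject and bit score. For standard tabular output, use `cut -f1,2,12 filtered.tsv > hits.abc`.

- Install MCL through Bioconda and run `mcl hits.abc --abc -I 1.5 -o families.txt`. Each output line is one family.

- Repeat with `-I 1.2` and `-I 2.0`. Lower values give larger families. Choose the broadest grouping that keeps annotations coherent, checking that genes such as rpoB and recA appear once per genome.

- Compare the output with your full protein list, since proteins without retained hits disappear silently.

To rescue leftovers, align each family with MAFFT, build HMMER profiles and search the unassigned proteins against them, accepting clear best matches with similar cutoffs. Expect some to remain, especially phage genes, fragments and strain-specific proteins. Forcing those in only makes the families less reliable.

If you'd prefer a single command, `orthofinder -f proteomes` starts from one protein FASTA per genome and repeats the search for you. If all twelve are one species and you want core and accessory genes, use Panaroo.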